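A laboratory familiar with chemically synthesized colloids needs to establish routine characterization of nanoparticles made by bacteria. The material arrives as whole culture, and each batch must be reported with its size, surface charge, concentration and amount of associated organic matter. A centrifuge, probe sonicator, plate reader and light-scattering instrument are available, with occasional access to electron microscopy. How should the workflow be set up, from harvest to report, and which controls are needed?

Use one fixed recovery protocol, because the biological coating, and hence every result, depends on the washing.

Record the culture volume and pellet at 10,000 × g for 15 minutes, checking the supernatant for particles. Sonicate in buffer on ice for five minutes in pulses, remove debris by octanol-water partitioning, and wash twice in water. Avoid detergents, which alter the coating. With selenium particles, even mild Triton X-100 can cause clumping while removing little material. Effects vary between preparations, so check both size and coating against an untreated portion if you need any detergent.

Measure hydrodynamic diameter and PDI in triplicate at two dilutions. Measure zeta potential in 10 mM NaCl at a recorded pH, outsourcing this if your instrument lacks the mode. For concentration, dry an aliquot containing several milligrams to constant weight. This includes organics, so calibrate against external ICP analysis if you need elemental content. Assay protein by BCA and carbohydrate by phenol-sulfuric acid, with blanks for the particles' own absorbance. Lipid can be a major component, so extract it with 2:1 chloroform:methanol and assay by sulfo-phospho-vanillin, which misses saturated fatty acids.

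The essential control is a culture grown without precursor and processed identically, since cell debris also scatters light and contains protein. Add sterile medium with precursor to detect abiotic precipitation, size and zeta standards, and spiked samples to check assay interference.

Establish acceptance ranges from at least three independent cultures, using electron microscopy initially and whenever results drift. Expect smaller diameters than by light scattering. Report size, PDI, zeta potential, mg/mL, and protein, carbohydrate and lipid per milligram, with variability and sample age.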